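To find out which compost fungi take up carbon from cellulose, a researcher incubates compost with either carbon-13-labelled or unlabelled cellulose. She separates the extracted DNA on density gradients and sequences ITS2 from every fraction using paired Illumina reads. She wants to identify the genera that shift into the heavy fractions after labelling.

A hasty analysis could miss a major cellulose consumer entirely.

Each read's expected errors equal the sum of 10^(−Q/10) across its bases. In some taxa, quality collapses midway, and just thirty Q10 bases contribute three errors, exceeding maxEE=2. Tails that escape filtering still mismatch their mates. Losses therefore follow taxon identity in every fraction.

Since the errors concentrate in tails, cut each read where its own quality fails: run paired-end Trimmomatic with SLIDINGWINDOW:5:20 before filtering. Pairs can then merge, provided their combined length exceeds the amplicon's by at least 12 bases.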